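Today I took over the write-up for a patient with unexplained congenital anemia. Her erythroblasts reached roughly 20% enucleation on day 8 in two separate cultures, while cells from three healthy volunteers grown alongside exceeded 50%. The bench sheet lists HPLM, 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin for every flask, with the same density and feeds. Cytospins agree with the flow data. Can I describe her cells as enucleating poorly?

I would hesitate over a lone 20% from IMDM, because that base can hold even healthy cells near this level, with or without added plasma. However, the sheet shows that everyone's cells grew in properly supplemented human plasma-like medium, and the volunteers reached the expected range. Trying another base would spend her sample needlessly. I'll make the ordinary comparison with controls, tabulating enucleation and reticulocytes recovered per erythroblast seeded. Then I'll report impaired enucleation in her cultures, stating the medium and day and leaving the mechanism open.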